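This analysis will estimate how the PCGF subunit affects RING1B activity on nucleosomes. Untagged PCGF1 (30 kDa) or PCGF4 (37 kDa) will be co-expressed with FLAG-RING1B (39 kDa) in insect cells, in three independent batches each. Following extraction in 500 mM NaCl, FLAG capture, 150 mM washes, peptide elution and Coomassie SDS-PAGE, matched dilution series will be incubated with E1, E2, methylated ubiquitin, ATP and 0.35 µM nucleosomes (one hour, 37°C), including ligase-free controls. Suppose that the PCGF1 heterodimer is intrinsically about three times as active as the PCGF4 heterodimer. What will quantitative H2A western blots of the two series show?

I'll start with what can run out. Nucleosomes at 0.35 µM provide 0.7 µM H2A. Ubiquitin at the usual tens of micromolar and millimolar ATP comfortably exceed that, even allowing for ligase self-modification, and methylation prevents chains. H2A will therefore be exhausted first, so high ligase doses will hide any difference. Limiting E1 or E2 could also cap the rate there, but dilution should bring both series into a range where ligase controls the yield.

Next I wonder whether equal RING1B means equal heterodimer. PCGF4 at 37 kDa may overlap FLAG-RING1B at 39 kDa, so a single band wouldn't prove that it co-purified. To create a threefold difference by itself, though, about two-thirds of the RING1B would have to lack PCGF4 while the PCGF1 preparation was fully paired. These proteins form a tight RING heterodimer with a substantial hydrophobic interface, which should survive 500 mM salt and the washes. Wholesale loss across three co-expressions seems unlikely. A more plausible imbalance, say 80% against 100% occupancy, would move threefold only to roughly 2.4- or 3.8-fold.

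The overlap could also affect matching. Counting a merged band as RING1B alone would underload the PCGF4 complex about twofold, but that is easily avoided by matching on anti-FLAG signal, with a PCGF4 blot confirming the partner. Even matching by total protein would introduce only about 10% error, since the dimers are 69 and 76 kDa.

I expect both series to show H2A converting to a band about 8.5 kDa heavier, absent without ligase, with the PCGF1 curve lying about threefold to the left, or between one and two twofold dilution steps. At low conversion, PCGF1 should give about three times as much product. The ratio then narrows, to roughly 50% against 20% modified midway, and the curves converge if both reach saturation. I would take the activity ratio from the concentrations giving half-maximal modification.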